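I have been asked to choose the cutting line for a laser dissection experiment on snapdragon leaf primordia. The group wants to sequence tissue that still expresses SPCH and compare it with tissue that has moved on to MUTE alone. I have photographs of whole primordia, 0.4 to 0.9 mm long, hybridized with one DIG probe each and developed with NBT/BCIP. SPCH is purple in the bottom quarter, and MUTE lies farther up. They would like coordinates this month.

First I need to remap SPCH with tyramide-amplified fluorescence. Purple precipitate shows the strong basal zone but can miss lone expressing cells above it. If I cut at its edge, our "MUTE alone" sample could contain the very cells we meant to exclude.

I can keep the DIG probes and separate samples, since the boundary is regional. After the stringency washes, I'll quench with hydrogen peroxide, block, and apply mouse anti-DIG followed by peroxidase-conjugated anti-mouse, washing after each. I'll develop with Alexa Fluor 488 tyramide, titrated to leave sense controls blank. Then come two days in ClearSee with 1% Calcofluor White, and confocal stacks right up to the tip.

For every epidermal cell containing clustered dots, I'll record distance from the base divided by primordium length. Plotting that against length for a dozen or more primordia per gene will show where to cut at each size.

The old boundary might hold, since evidence for missed domains is narrow and offers no correction factor. But if SPCH reaches the apex, we must redefine the samples before sequencing.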